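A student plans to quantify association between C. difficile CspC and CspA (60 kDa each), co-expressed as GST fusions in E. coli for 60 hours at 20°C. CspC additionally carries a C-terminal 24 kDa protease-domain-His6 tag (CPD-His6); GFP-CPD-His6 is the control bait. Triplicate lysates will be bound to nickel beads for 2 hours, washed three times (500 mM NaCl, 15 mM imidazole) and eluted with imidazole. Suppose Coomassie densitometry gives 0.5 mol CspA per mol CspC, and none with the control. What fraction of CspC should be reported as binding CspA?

Reading 0.5 mol CspA per mol CspC as 50% bound assumes a one-to-one complex held together by the Csp proteins themselves. Here, however, both partners carry GST, which forms a stable dimer. During co-expression, GST-CspC-CPD-His6 can pair with GST-CspA through the tags alone. That pair will bind nickel and should survive 500 mM NaCl and 15 mM imidazole. The GFP-CPD-His6 control, as described, lacks GST, so it excludes sticking to the beads or the CPD tag but cannot reveal this route.

The effect could account for the whole signal. If the two fusions are equally abundant and pair randomly, CspC–CspC, CspC–CspA and CspA–CspA dimers form in a ratio of 1:2:1. Nickel captures the first two classes, which together contain four CspC chains for every two CspA chains. That gives exactly 0.5 mol CspA per mol CspC with no affinity between the Csp proteins. Unequal expression would shift the ratio, and genuine binding could also contribute, but the gel cannot separate these contributions.

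A smaller concern is that Coomassie staining follows mass, so the molar calculation must use the full fusion sizes, roughly 110 kDa for the bait and 86 kDa for the prey. Ignoring that difference would introduce an error of roughly 20%, which is easily corrected and does not resolve the tag problem.

No fraction of CspC should therefore be reported as binding CspA from this experiment. The result shows only that the GST fusions co-purify at 0.5:1, and neither establishes nor excludes a direct interaction. The student should repeat it with CspC-CPD-His6 and untagged CspA, removing GST from at least one partner. Testing GST-GFP-CPD-His6 against GST-CspA would reveal the tag-driven recovery, although this cannot simply be subtracted. If association persists without GST, size-exclusion chromatography with light scattering can establish stoichiometry, and a titration can measure affinity, since recovery after washing is not an equilibrium bound fraction.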